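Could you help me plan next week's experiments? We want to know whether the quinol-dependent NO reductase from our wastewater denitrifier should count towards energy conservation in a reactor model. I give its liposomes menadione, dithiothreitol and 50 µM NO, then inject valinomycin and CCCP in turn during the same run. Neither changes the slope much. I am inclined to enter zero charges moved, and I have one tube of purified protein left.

Leave that entry open, because your additions could be releasing the enzyme from its gradient and inhibiting it at once. Valinomycin is the main suspect, although its effect is not established for every such reductase. It is still in the chamber when your CCCP arrives.

On Monday, use some of that protein in detergent with your usual donor. Compare valinomycin, CCCP and both against solvent, at your working doses. Any slowing there is independent of a gradient. This is the week's most important experiment.

On Tuesday, provided CCCP proved harmless, take liposomes that have never seen valinomycin. Run one sample with solvent and another with about 10 µM CCCP, until the NO is gone. Divide the CCCP slope by the solvent slope at an identical concentration between 5 and 10 µM. At 50 µM, substrate inhibition can hide the stimulation.

Then repeat with phenazine methosulfate/ascorbate, and check that a cytochrome c-dependent NO reductase shows no stimulation under matched conditions.

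A consistent doubling supports charge movement, though it gives no stoichiometry. If nothing changes, measure membrane potential before entering zero.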